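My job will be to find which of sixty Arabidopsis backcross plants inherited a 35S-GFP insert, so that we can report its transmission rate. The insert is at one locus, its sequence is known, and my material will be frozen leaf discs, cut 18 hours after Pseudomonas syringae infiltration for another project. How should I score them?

These samples will have been through a treatment, and treatments can change the output even of a gene labelled constitutive. After infiltration, 35S products may decline, persist or increase, and the disagreement among labs is unexplained. If I were reporting overexpression, I'd have to check it in these very discs against infected wild type.

But I'm counting inheritance. However much GFP a carrier makes at 18 hours, the insert is still in its DNA, so a shift in expression can't change its genotype. Routine genotyping will do. I'll extract DNA, run an insert-specific PCR with an endogenous amplification control, include known positive and negative samples, and count the carriers.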